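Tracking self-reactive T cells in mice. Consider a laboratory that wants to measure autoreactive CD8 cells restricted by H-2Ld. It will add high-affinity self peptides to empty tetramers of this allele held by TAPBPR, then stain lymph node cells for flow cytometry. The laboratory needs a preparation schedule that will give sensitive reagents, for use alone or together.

Tight binding does not guarantee quick preparation. With the related H-2Dd, for the one peptide known, an hour's loading leaves TAPBPR on tetramers despite exhaustive washing, and half-maximal staining needs over twice as much reagent as after overnight loading. Timing for H-2Ld is not established and must be checked.

Load overnight, wash each specificity separately, and confirm by SDS-PAGE against a no-peptide control that the TAPBPR band has vanished. Then offer a sample another high-affinity peptide. Combine reagents only if the gel is clean and that sample doesn't stain the second peptide's T cells.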